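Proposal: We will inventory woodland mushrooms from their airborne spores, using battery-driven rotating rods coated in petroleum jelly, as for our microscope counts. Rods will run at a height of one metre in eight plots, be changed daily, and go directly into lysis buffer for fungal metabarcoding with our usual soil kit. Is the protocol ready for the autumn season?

Review: A surface designed for looking at particles is being carried over to a chemical assay. Once it enters the tube, anything on it can affect recovery or amplification, and good retention no longer guarantees good detection. If the jelly interferes, scarce fungi would drop out and the plots would seem poorer than they are.

There is some precedent in passive sampling of vertebrate DNA. Dry cotton with DNeasy Blood & Tissue yields about double the taxa of smaller paraffin gauze collectors, a lead that largely vanishes with other kits, while adhesive seals give off-target bands. The mechanism is unconfirmed, so for fungi on powered rods this is only a suspicion.

Please pilot collector and extraction together first. Run equal-sized greased and dry cotton-covered surfaces side by side, and allocate kits at random. Keep a bead-beating option, since spores have tough walls. Inspect the PCR products on a gel, then choose by taxa per collector and accumulation curves, not total DNA.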